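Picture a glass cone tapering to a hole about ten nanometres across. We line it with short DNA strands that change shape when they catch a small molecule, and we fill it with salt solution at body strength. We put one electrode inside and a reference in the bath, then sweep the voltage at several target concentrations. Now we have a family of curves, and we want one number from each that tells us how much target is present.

You'll notice that negative bias gives about three times more current, and you may want to take your number there. But follow what happens when the DNA contracts. The same charge occupies less space, so the pore rectifies more strongly. Big current up, small current down. Meanwhile, ions presumably have more trouble moving through the crowded layer. Both currents down. Now add those up. The big current hardly moves, while the small one falls for two reasons, perhaps by a tenth. Expansion reverses everything, so the small current climbs.

So take your number near plus half a volt: subtract the blank current, then divide by it.

If you simulate this, put in both effects. When thickness goes from h0 to h, multiply the layer's charge density by h0/h and its diffusivity by h/h0. That second rule is an assumption, and the agreement is only qualitative, so inspect both polarities whenever you change the geometry, salt or surface charge. And remember that this reasoning needs a rectifying pore and doesn't cover sensing by blockage.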